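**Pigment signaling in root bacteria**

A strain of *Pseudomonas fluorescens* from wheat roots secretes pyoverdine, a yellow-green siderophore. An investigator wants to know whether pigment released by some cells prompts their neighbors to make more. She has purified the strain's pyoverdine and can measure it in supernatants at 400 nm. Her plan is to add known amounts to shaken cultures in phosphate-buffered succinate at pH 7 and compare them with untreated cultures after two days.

Supply the iron as freshly dissolved ferrous sulfate, because the salt sets the baseline. In neutral phosphate, 2 µM ferric chloride can leave untreated cells iron-limited and producing heavily. Added pyoverdine then delivers iron and appears inhibitory. The same concentration of ferrous sulfate can repress synthesis for two days without a chelator, even though Fe(II) oxidizes in air.

Dispense iron-free medium into acid-washed flasks. Add pyoverdine first, at 0, 1, 5 and 10 µM, so that it can bind iron before precipitation. Dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm, and promptly add 2 mL per liter. Prepare ferric chloride flasks alongside, inoculate lightly, and shake for two days at room temperature. With a 1 cm path, net synthesis in µM is supernatant A₄₀₀/0.019 minus the dose.

Induction at 1 µM argues against iron sequestration, provided the leftover 1 µM iron represses synthesis when tested alone. The evidence comes from one *P. putida* strain, so confirm that your ferrous control grows with almost no pigment. Otherwise, titrate iron to the lowest repressing concentration.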